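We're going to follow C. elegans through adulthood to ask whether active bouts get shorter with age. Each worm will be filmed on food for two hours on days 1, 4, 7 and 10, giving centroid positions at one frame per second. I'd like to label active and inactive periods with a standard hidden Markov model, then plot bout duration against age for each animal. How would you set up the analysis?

Worm centroid tracks at this rate tend, in bench experience, to break into seconds-long states under Gaussian emissions, so your aging curve would describe those fragments. Use Student's t emissions with three degrees of freedom, which give bouts of a minute or two. Fit asinh-transformed speed and accelerations plus a reversal flag, pooling covariance across states and fixing the switching probability at 1/86,400 per frame. Watch video at switches in young and old animals, alongside a matching Gaussian fit. If brief states are real behaviors, adjust the penalty or add states. Otherwise, plot the t bouts against age.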